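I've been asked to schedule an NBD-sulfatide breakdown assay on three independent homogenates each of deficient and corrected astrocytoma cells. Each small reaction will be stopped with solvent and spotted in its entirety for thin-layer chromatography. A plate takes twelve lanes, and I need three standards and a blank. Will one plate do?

Before counting lanes, I should ask whether each represents its whole sample. A preparation misleads when the target concentrates in something left behind, as probably happens when isolating fly mitochondria loses the damaged ones.

With living cultures I'd have that problem. There I'd deliver the anionic lipid like DNA, using 5 nmol in 1.5 µL methanol plus 1.5 µL FuGENE HD per 35 mm dish, and assay the chase medium, since most products leave the cells.

But that loss requires a discarded fraction, and these reactions go onto the plate whole. There is nothing extra to collect. Six reactions, three standards and a blank make ten lanes, so I'll book one plate.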